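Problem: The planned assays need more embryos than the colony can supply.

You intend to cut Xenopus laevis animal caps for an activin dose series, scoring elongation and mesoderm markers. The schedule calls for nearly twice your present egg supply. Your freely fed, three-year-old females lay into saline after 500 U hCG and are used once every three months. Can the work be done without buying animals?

Solution: One ovulation does not empty a rested female; a week later she can lay a similar number. With ethical approval, repeat the dose on day seven, then allow three months' rest. Her corticosterone peaks higher the second time but recovers. A smaller share of those eggs cleave, possibly for reasons unrelated to re-induction, and later development is uncharacterised. Run rested females alongside with identical sperm, comparing counts, cleavage and cap responses. Adopt the two-injection cycle, and if cleavage trails, try half as many eggs again, checking whether that suffices.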